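One oxygen atom distinguishes tyrosine from phenylalanine. Researchers swap them to prevent phosphorylation, but in one bacterial enzyme that oxygen probably also helps hold subunits together. The supposedly unphosphorylated mutant can therefore behave like the phosphorylated form, reversing the conclusion.

The fuel sensor AMPK offers another surprise. Produced in bacteria with one cysteine replaced, it lacks a phosphate it normally attaches to itself, possibly because cysteine oxidation is required. Drugs can then seem ineffective on a functional enzyme. Both edits reach beyond their purpose.

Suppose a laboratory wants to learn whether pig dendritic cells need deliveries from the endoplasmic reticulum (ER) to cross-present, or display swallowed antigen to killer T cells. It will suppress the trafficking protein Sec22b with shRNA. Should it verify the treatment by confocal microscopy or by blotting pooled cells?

Again a part is removed to test one role, and any roles that fail alongside it will enlarge the apparent effect. With Sec22b as the edited residue, ER delivery could collect undeserved credit.

Microscopy is better, given the right stains. In mouse cells, Sec22b shRNA can make storage endosomes, small compartments marked by IRAP and syntaxin 6, nearly vanish while ER and lysosomes appear intact. Losing IRAP is itself enough to hurry digestion of swallowed material and impair cross-presentation. Pig cells may differ, and a blot cannot show compartments. Measure both markers against leftover Sec22b in each cell. If all three fade together, ER delivery cannot yet be named as the explanation.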